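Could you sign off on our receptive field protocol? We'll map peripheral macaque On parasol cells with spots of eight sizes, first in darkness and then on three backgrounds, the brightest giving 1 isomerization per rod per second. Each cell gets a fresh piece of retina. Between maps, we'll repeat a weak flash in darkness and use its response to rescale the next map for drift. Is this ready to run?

Most reviewers would ask about pigment depletion, but your brightest light is far too dim for that. My concern is a calibration that assumes the preparation forgets whatever came just before it. Cells often don't. Acinetobacter taken from a still culture makes much more biofilm than the same density taken from a shaken one, probably because signals built up beforehand leave it ready to stick.

For you, the preceding map is the starter culture, and the dark flash is the assay. Parasol circuitry damps small responses in darkness, and light exposure appears to relax that damping afterwards. Your calibration response could grow in a stable cell. Rescaling would then shrink the later maps, and you would attribute the loss to their backgrounds.

So make one change first. Darkness is a poor drift standard, because gain there depends on flash strength and light history, and falls slightly short of maximum. Complete every dark measurement before turning on a background. Immediately record a fixed flash on roughly 0.05 isomerizations per rod per second, repeat it between maps, and drop stretches where its settled response shifts persistently beyond trial-to-trial scatter.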